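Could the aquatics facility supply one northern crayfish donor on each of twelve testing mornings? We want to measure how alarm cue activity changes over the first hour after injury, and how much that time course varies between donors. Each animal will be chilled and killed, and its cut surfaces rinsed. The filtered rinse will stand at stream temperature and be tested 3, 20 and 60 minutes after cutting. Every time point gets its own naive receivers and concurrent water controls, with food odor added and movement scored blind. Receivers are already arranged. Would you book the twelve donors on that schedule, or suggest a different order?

The tightest interval in your schedule is the first one. Three minutes has to cover rinsing, filtering and delivery, but a small rinse can pass through a filter in tens of seconds, and the slow jobs, chilling the donor and settling the receivers, come before the clock starts. Activity lost within the first minute or two will be invisible, which simply means your curve begins at three minutes. The following gaps of 17 and 40 minutes are well placed to separate a cue that fades within minutes from one that lasts most of an hour.

Donors might differ severalfold in how much cue they release, possibly as much as the change you hope to see over time. That would be troublesome if each age of rinse came from a different animal, but each of yours supplies its own starting point. Pooling animals would provide more material while averaging away the variation you want, and since the cue is diluted into the receiver's water, dividing one rinse among three times is a modest demand.

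The oldest rinse is always tested last, so I also considered drift in appetite or activity through the morning. The whole series spans just 57 minutes, however, and concurrent water controls measure the baseline at each point. Naive receivers rule out habituation and carryover from an earlier exposure. Shuffling the order would require either extra donors cut at staggered times or stored aliquots, bringing donor differences or storage effects into a comparison that currently has neither.

With one animal per morning, donor differences do coincide with day differences. Still, a generally sluggish morning affects the controls too, and your interest is in change within that morning. Scatter among individual receivers is likely to be the larger limit, so twelve donors will describe the average curve more precisely than the spread around it. Rearranging the same animals would not reduce that scatter.

I would book the twelve donors, one per morning, and test at 3, 20 and 60 minutes as proposed.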